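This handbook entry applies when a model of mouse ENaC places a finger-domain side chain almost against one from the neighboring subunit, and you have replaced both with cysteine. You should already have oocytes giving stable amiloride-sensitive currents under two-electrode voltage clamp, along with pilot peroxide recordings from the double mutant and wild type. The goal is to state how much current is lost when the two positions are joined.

An estimate from the pilot alone may be too high. Peroxide can inhibit strongly through one unpaired cysteine, which wild type does not control for.

1. Run every treatment on wild type, both single mutants and the double mutant, because the singles expose that side reaction.
2. Give 10 mM DTT for two to five minutes to detect existing bonds. If present, reduce and wash before oxidizing.
3. Perfuse fresh oocytes with 1 µM copper sulfate for about 40 seconds, which can link the pair while sparing controls. Start with wild type, since this dose rests on one cysteine pair.
4. Wash, then give 10 mM DTT for one minute. A link should outlast washing and then reverse.
5. Give other oocytes 0.045% peroxide for three minutes, wash for one and apply DTT for two. Extra, irreversible loss in a single mutant signals side oxidation.
6. Calculate R as amiloride-sensitive current after treatment over that before. Inhibition is approximately 1 − R_double / R_expected, where R_expected = R_single1 × R_single2 / R_wildtype.
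7. Report whole-cell inhibition from the reagent that disturbs controls least, because large corrections are less trustworthy.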